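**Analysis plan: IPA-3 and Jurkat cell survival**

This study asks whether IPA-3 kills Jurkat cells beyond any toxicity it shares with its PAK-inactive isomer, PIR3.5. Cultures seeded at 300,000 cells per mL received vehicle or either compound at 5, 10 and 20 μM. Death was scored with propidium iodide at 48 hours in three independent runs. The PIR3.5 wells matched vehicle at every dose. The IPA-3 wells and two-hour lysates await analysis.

**Comparator.** PIR3.5 will serve as the negative control in the ordinary way. It becomes unusable when it kills substantially by itself, as it can in HL-60, because that death need not represent IPA-3's side effects. Here it matched vehicle in the same line, at the same density, doses and duration, so the comparison stands. With one line at one density, there is also no comparison between cultures that requires an uptake adjustment.

**Primary analysis.** For each run and dose, we will subtract percent death with PIR3.5 from percent death with IPA-3. We will report the mean difference and its confidence interval, treating runs as replicates and showing vehicle alongside.

**Secondary analysis.** We will blot the lysates for phospho-PAK2 Ser141 and phospho-cofilin Ser3, normalize each to its total protein, and ask whether phosphorylation falls over the doses that kill.

**Interpretation.** Excess death with IPA-3 will count against redox toxicity shared by the isomers. We will attribute it to PAK only if an independent perturbation suppresses PAK activity comparably and also kills.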